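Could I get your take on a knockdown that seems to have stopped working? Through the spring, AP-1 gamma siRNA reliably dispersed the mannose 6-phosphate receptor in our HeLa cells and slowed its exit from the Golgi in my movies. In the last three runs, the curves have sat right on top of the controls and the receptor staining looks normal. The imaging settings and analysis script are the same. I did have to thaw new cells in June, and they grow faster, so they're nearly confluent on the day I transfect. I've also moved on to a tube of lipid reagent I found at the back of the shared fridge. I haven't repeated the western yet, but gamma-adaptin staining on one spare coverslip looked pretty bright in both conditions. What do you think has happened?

Most likely the siRNA is no longer getting in. Bright gamma-adaptin in both conditions suggests that the protein is still there, which would explain both the normal staining and the curves.

My first suspect is confluence, since crowded HeLa cells transfect poorly with siRNA. Seed for 30 to 50% at transfection, or reverse transfect. The lipid is a close second, as it could be old, previously frozen or meant for DNA, so replace it. Less likely, the siRNA has degraded, or the new cells differ from your spring stock.

One plate should separate these. Compare sparse and dense cells with the fridge lipid and fresh RNAiMAX, using 10 to 20 nM siRNA and matched non-targeting controls. Blot for gamma-adaptin at 72 hours, looking for at least 80% loss. If you have KIF11 or PLK1 siRNA, add it to parallel wells, because widespread rounding reports successful delivery within a day or two.

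If delivery works but gamma-adaptin persists, use fresh siRNA and try a second transfection 48 hours after the first. If even sparse cells with fresh lipid fail, thaw an earlier vial, test for mycoplasma and authenticate the faster-growing line.

Record those three runs as probable failed knockdowns, which don't undermine your spring results. From now on, stain a sister coverslip before each imaging session so that you only film depleted cells.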